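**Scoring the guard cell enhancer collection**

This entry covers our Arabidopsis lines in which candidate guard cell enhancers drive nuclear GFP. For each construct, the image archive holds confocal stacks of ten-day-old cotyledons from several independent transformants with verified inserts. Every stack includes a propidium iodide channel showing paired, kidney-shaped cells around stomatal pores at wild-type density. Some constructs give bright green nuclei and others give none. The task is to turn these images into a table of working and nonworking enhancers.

1. Use the existing stacks without further staining. An independent marker stain is needed when a dark line could have lost or altered its target cells, and a line lacking that marker too is inconclusive. Guard cells are identifiable by shape, however, and our wall channel shows normal ones in every line.

2. Outline the guard cells in the propidium iodide channel first, so that GFP does not influence which cells you choose.

3. Inspect GFP through the whole depth of those cells, because one plane can miss a nucleus. Compare with positive and nontransgenic seedlings imaged at the same settings to distinguish signal from background.

4. Score green guard cell nuclei as activity. Score their absence as "no detectable activity in guard cells at ten days," since the cells are visibly there.

5. Compare the independent transformants before assigning a result to the construct, because insertion position can affect expression.

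6. Enter seedling counts and divide active constructs by all constructs tested, so that the success rate represents the whole collection.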